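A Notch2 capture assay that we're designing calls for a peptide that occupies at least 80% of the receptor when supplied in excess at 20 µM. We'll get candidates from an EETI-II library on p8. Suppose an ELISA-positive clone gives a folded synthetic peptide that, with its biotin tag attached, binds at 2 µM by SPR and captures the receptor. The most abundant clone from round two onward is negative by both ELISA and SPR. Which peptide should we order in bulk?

At equilibrium, Kd = [peptide][free receptor]/[complex]. With peptide in excess at concentration C, rearranging gives an occupied fraction of C/(C+Kd). Your confirmed peptide gives 20/(20+2), or about 91%.

An abundant clone that fails screening can deserve attention as a maturation parent when the confirmed hits are far too weak for the job. Here, 80% occupancy requires a Kd of 5 µM or better, and you already have that in the form you will use. No parent needs choosing. Order the 2 µM peptide.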